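A marine chemist measuring surfactants with dyes would naturally assume that pooling two extracts of the same seawater gives more signal. Yet pooling reunites negatively and positively charged surfactants, and the first hide the second, probably by pairing with them and keeping the dye off.

A parasitologist may equally trust DNA purified from cat faeces on magnetic beads. Faecal substances come through with it, slowing PCR and hiding infections. A solvent wash beforehand helps, although some extracts stay inhibited.

In both cases, something collected with the target obstructs its measurement.

**Exercise**

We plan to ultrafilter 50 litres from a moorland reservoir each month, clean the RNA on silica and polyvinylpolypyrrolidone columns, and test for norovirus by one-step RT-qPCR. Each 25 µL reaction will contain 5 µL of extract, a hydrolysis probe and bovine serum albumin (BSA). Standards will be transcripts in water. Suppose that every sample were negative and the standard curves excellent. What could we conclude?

**Solution**

The samples bring concentrated surroundings into the reaction, while the standards bring none. Whatever hinders detection therefore acts on the samples alone, and weak positives disappear.

Here humic substances from the soil correspond to the masking surfactants, and the columns, like the beads, can let inhibitors through. We could conclude that the assay works in water, but might wrongly declare the reservoir free of virus.

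BSA gives little assurance, since it may recover only one cycle or none. T4 gene 32 protein (gp32) can recover about 5–8, probably by assisting reverse transcription. The evidence is thin and laboratories disagree, so test it. Put gp32 at 25 ng/µL and non-acetylated BSA at 400 ng/µL into the mix for samples and standards. Spike norovirus RNA into extract and water, comparing no additive, each protein and both in triplicate. Keep the mix with the fewest failures and least delay, and spike every sample thereafter. Where the lag exceeds two cycles, dilute or repurify, and report negatives that remain inhibited as inconclusive.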